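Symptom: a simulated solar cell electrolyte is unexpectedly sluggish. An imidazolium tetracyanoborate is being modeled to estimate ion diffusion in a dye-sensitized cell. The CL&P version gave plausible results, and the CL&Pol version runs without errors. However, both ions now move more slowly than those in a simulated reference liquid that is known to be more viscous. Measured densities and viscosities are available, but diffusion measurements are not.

Suspect the anion charges first if they came from CHELPG. Combined with Drude polarization, they can drive tetracyanoborate into aggregates and lower both ions' diffusion by a factor of roughly four to seven. Neither a plausible nonpolarizable run nor a correct trend across cations rules this out. One unconfirmed explanation is that induced dipoles magnify errors in the poorly fitted charges of buried atoms.

The remedy is supported only for phosphonium salts at 298 K, so treat it as a test with this cation.

1. Overlay the anion–anion radial distribution functions from the two models. Close contacts that grow with polarization point to aggregation.
2. Export the optimized anion's wavefunction and request atomic dipole moment corrected Hirshfeld (ADCH) charges in Multiwfn. The program evaluates q_A = Z_A − ∫w_A ρ dr, where Z_A is the nuclear charge, ρ is the electron density and w_A is the atom's share of the superposed free-atom densities. It then represents each atomic dipole by nearby correction charges summing to zero. Use the corrected output.
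3. Average the carbons and the nitrogens separately, and impose q_B + 4q_C + 4q_N = −1. Do not scale the charges.
4. Write these into the topology, then add Drudes. Each core should carry its ADCH charge minus its Drude's charge.
5. Verify in the generated pair coefficients that only cation–anion Lennard-Jones well depths are scaled.
6. Run the ADCH and CHELPG versions with all other settings identical, so that any difference can be attributed to the charges.
7. Recheck the anion contacts, compare density with experiment, and confirm that the less viscous liquid now diffuses faster. Compare with measured diffusion if it becomes available.

If the new liquid has low density and very fast diffusion, return to step 5. Scaling cation–cation and anion–anion interactions as well can overshoot diffusion by ten- to twentyfold.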